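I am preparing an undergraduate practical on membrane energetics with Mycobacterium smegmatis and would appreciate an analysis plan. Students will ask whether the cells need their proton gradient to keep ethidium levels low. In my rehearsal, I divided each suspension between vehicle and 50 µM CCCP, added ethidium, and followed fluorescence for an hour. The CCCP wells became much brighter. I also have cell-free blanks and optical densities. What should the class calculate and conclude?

Your usual CCCP comparison is the right one. Trouble arises when ethidium is used to certify a CCCP dose for some other compound, whose accumulation may stay flat even though a proton-driven pump affects it. Your class is asking about ethidium itself and measuring its response directly, so nothing is being carried between substrates or assays. You need no knockdowns or fixed cells.

Have the students proceed as follows.

1. Run paired vehicle and CCCP wells from several independent cultures, keeping cell density, solvent and dye concentration equal.
2. Subtract the matching cell-free blank at each time point, and divide by optical density.
3. Plot both curves and check that the detector has not saturated.
4. At a time chosen beforehand, divide the CCCP value by the vehicle value for each culture. Report the average ratio and its spread.

A ratio consistently above one lets them conclude that disrupting the gradient increases ethidium accumulation, as expected when energy-dependent efflux is impaired. They should keep that conclusion to ethidium and leave the pump unnamed.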